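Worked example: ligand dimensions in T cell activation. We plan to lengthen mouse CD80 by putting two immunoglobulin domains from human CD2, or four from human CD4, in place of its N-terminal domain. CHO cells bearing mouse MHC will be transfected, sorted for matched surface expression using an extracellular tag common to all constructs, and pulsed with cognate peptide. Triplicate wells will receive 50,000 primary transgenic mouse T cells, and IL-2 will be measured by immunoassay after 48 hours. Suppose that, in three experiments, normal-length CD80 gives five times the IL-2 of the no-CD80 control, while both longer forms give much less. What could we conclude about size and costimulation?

Let's follow one T cell as it settles onto a CHO cell. Within minutes its receptors find peptide on MHC, and the membranes draw together to roughly 15 nanometres. CD28 moves into that contact and meets the tip of CD80, the N-terminal IgV domain, which carries the binding site. Over the following hours, the combined signals drive IL-2 transcription and stabilise its message.

Now we put the same cell onto either longer construct. It recognises peptide as before, but when CD28 reaches for its partner, it finds human CD2 or CD4 domains. We have removed the very domain it binds. The remaining CD80 IgC domain supports the binding domain in the intact protein but cannot substitute for it. If spacers merely weakened binding, we would need a substantial loss to explain much less IL-2. Here we should expect essentially complete loss, whatever the length. Our cell spends 48 hours receiving antigen without CD80 costimulation, and makes little IL-2.

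Could matched expression reassure us? The tag tells us that equal amounts of protein reach the surface, but a construct with no CD28 binding site passes that sort perfectly well. Nor should we expect the human domains to restore the signal, since neither is a CD28 ligand.

So we could conclude that intact CD80 costimulates in this system, but nothing about size. Both longer forms should sit near the no-CD80 control because they cannot engage CD28. To test length, we should keep both CD80 domains at the tip and insert the spacers between the IgC domain and the transmembrane segment. We would then confirm comparable CD28-Fc binding at matched tag levels and repeat the assay across a peptide titration. If IL-2 then falls as the ligand lengthens, we have evidence that dimensions matter.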